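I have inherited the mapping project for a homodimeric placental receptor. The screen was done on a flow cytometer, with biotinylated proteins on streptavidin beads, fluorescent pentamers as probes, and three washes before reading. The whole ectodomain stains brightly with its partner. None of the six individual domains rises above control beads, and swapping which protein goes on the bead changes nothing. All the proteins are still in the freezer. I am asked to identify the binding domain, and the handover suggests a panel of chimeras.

What do these dark beads actually tell me? They show only that this assay detected no binding. The cytometer changes the readout, but I still have pieces of a dimer, pentameric probes and washes, just as on a plate. A domain can fail in that arrangement and retain nearly full affinity by surface plasmon resonance (SPR). Pairing on the chip or the absence of washes might explain that, but neither is proven.

So the chimeras can wait, and all six domains go onto a streptavidin chip first. I will capture about 150 response units of tag-only reference and molar equivalents of each domain and the ectodomain. I need freshly gel-filtered monomeric partner, spanning 0.1 to 10 times the intact KD. Then I can fit reference-subtracted plateaus against concentration C using R = Rmax × C / (KD + C).

If one domain binds specifically and saturably with near-intact affinity, I have the main site, pending an independent preparation. I cannot count on that, because the evidence is slim. I will retry negatives at higher density with a matched reference. If everything fails, I will check folding and oligomeric state before making pairs or forced dimers.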